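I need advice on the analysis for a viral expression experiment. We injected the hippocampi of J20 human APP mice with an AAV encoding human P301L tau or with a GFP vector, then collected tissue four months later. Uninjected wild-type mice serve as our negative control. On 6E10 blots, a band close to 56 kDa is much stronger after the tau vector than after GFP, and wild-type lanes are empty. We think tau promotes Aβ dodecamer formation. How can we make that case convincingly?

Your conclusion depends on a group you do not yet have, namely mice with human tau but no human APP. Brain lysate from tau-only transgenics can produce a 6E10 band at about 55 kDa, possibly because the antibody binds tau. Your injection could therefore strengthen the band without changing Aβ at all. Neither the GFP group nor the wild-types can reveal this, since neither contains human tau.

The evidence is limited to an incidental finding in one transgenic line, with the protein unidentified. Whether virally expressed tau does the same is something you must test.

First, inject nontransgenic littermates with the same tau vector at the same dose and age. Wait the same four months and extract the hippocampus identically. This matches isoform and mutation. Tissue from a P301L tau transgenic can give you an early look meanwhile.

Second, run these tau-only samples alongside both J20 groups, wild-type and synthetic Aβ. The GFP-injected J20 mice provide your APP-only control.

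Third, prepare two replicate membranes with all the lysates. Give one only the secondary antibody, to detect IgG heavy chain around 50 kDa. Stain the other for total human tau. Transduction varies, so confirm that the controls contain at least as much tau as the experimental samples before taking comfort from an empty lane.

Fourth, read the tau-only lanes. Any band there is not human Aβ, and one that depends on 6E10, is absent from wild-type and migrates with tau points to cross-reactivity. In that event, keep the corresponding J20 band out of your Aβ measurements until you know what it is. Unequal tau expression makes subtraction unreliable.

Finally, immunodeplete tau alongside a mock depletion, and try recovering the band with Aβ40 or Aβ42 end-specific antibodies. If you turn to smaller bands instead, rule out APP fragments such as C99 at roughly 12 kDa.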